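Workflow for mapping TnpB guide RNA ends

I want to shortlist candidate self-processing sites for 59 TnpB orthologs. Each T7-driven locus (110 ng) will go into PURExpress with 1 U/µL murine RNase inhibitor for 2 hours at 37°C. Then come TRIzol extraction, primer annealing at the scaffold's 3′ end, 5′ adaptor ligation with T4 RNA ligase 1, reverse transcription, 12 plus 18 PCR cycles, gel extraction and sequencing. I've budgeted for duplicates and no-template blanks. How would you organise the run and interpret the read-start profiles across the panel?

T4 RNA ligase 1 joins the adaptor to 5′ monophosphates, so the libraries favour cleaved RNA over triphosphorylated T7 transcripts. The first base after the adaptor marks a candidate cut, although peak heights won't measure processing efficiency.

Might these ends differ from those made by purified TnpB? PURExpress is reconstituted from purified components, has little nuclease activity and here contains inhibitor. Ligation bias and 30 PCR cycles can change relative peak heights, but they don't move the adaptor junction. An occasional stray peak costs only a follow-up, which is acceptable for a shortlist.

Run the 118 reactions as planned, with duplicates in separate batches, blanks in each and unique indexes. Cut a broad gel window above adaptor dimer. Plot read starts as fractions of each ortholog's mapped reads, aligned to the scaffold's 3′ end, and set aside those at the transcription start. Treat diffuse or sparse profiles as unresolved. Shortlist sharp internal peaks present in both duplicates and absent from blanks, ranking highest those at equivalent scaffold positions in related orthologs.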